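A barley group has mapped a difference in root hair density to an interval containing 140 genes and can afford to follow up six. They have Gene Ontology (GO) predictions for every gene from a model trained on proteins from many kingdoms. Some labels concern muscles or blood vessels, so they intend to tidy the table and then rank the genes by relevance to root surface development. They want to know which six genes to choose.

The ranking depends on which labels survive, and the right filter follows from how labels arise.

Curators attach experimental findings to terms in a graph shared by all organisms. Some broad terms were defined around animals and marked as non-plant, yet their descendants or regulatory terms were used for plants. Epidermal cell fate specification, curated for root genes, has sat beneath just such a term.

Let E be the terms with experimental support in plants, and D the forbidden terms plus everything below them. Deleting D loses everything shared by D and E, possibly including the label on the best candidate. The filter must therefore start from E.

1. Any one crop is sparsely studied, so collect E from all green plants.
2. Valid terms can lack annotations, so add O, the terms constrained to occur only in plants.
3. Annotations imply their ancestors, so the allowed set is A = E ∪ O ∪ ancestors(E ∪ O). Record what introduced each ancestor.
4. Either a constraint or an annotation can be at fault, so inspect each conflict. Keep real plant processes and any relevant effects on other organisms. Reject apparent computational predictions bearing manual evidence codes, then recompute A.
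5. Valid terms will still bring in animal ancestors. Following only "is a" and "part of" links and hiding those ancestors from output are reasonable, untested remedies.
6. A misplaced prediction may be right at a broader level. Replace each term outside A with the most specific allowed ancestor on every upward path, keeping the original on record.
7. Justify every lost experimental annotation, trace surviving animal terms to their sources, and restore valid but unannotated plant functions by hand.

Now rank the genes by their scores for root and epidermal terms and choose six, treating replacements as hypotheses. Better prediction accuracy has not been demonstrated, so check against held-out experimental annotations before relying heavily on the order.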